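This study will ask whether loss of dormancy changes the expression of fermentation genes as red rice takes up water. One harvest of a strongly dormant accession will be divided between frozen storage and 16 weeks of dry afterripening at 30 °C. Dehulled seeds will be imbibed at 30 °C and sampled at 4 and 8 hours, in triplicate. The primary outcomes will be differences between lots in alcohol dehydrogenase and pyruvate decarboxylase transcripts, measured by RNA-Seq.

Samples will not be excluded automatically at an RNA Integrity Number (RIN) of 7 or 8. In at least one strongly dormant red rice, this storage treatment gives imbibed seeds a RIN of about 6–7, compared with 8–9 for dormant seeds, and they still germinate fully. Automatic exclusion could leave us with no afterripened group.

1. Before sampling, we will ask the sequencing facility to accept RIN values close to 6.

2. We will imbibe pilot samples of both lots exactly as in the main experiment, extract them side by side and reserve frozen powder. If the lots score equally well, the normal cutoff will apply.

3. If the afterripened lot scores lower, reserved powder from both will be extracted by a second method suitable for starchy seeds. Tight replicates and intact dormant RNA cannot exclude damage during extraction. If the score recovers, we will adopt that method throughout and retain the normal cutoff.

4. If afterripened samples remain at 6–7 and dormant samples remain high, we will accept both. Sampling will not be delayed in the hope of better RNA, since the low score also occurs after 8 days in water at 10 °C.

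5. Every library will be made from 1 µg of total RNA with the TruSeq RNA kit.

6. To detect gross distortion, we will compare the number of transcripts detected, the most abundant transcripts and sample clustering. Separation of the lots will not itself count as failure. Their expression diverges strongly after a short warm soak and less after a long cold one, with RIN low in both, so integrity alone is an unlikely explanation.

7. Because single transcripts could still be biased, we will plot read coverage along each alcohol dehydrogenase and pyruvate decarboxylase transcript in both lots.

If the gap survives re-extraction, we will estimate the fermentation contrasts with the RIN 6–7 samples included, tabulate every RIN and state that it is confounded with dormancy status.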